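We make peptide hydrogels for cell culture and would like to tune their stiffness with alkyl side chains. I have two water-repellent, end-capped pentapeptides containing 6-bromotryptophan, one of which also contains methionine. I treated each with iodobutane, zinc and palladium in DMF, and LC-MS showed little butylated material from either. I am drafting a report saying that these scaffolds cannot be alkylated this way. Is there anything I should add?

That report could blame the scaffolds for a failure of the solvent. Hydrophobic peptides often dissolve badly in neat DMF, where they couple incompletely and lose much of their bromine.

Look for undissolved material in each stock, then repeat the methionine-free reaction in anhydrous DMF/DMSO at 3:2 and at 3:1. A minority of DMSO improves dissolution and usually serves better than DMSO alone. These are provisional ratios, which is why both deserve a small run. Add the degassed peptide solution to activated, dry zinc (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%), solvent and iodobutane (four to five equivalents). Keep the sealed vial under argon at 40 °C, with vigorous stirring, for one to two days.

Report three areas at 220 nm: butylated product, unreacted bromide and debrominated peptide, which is 78 Da lighter than the bromine-79 precursor.

Treat the methionine scaffold separately. Such a peptide can mostly debrominate in either neat solvent, and a blend may not rescue it, so risk only a little before drawing your conclusion.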